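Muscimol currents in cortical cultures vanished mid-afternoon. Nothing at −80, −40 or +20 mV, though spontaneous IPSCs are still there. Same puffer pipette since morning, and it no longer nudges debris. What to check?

Your puffer is almost certainly blocked or has lost pressure. It no longer moves debris, and the spontaneous IPSCs show that the receptors and recording still work.

1. Fit a fresh pipette, around 2 to 4 MΩ, filled with muscimol passed through a 0.22 µm filter. Flick out any bubbles and test beside debris at your usual settings, typically 5 to 10 psi for 50 to 100 ms.
2. If nothing moves, disconnect the tubing at the holder and trigger a puff. If air comes out, look for a leaking gasket, loose cap or blocked holder.
3. If no air comes out, check the gas supply, regulator and tubing, then fire the valve manually. If that works, the fault is in the trigger cable or protocol.
4. Once debris moves, puff 20 to 50 µm from a cell held well away from chloride reversal. Make fresh muscimol only if there is still no response.

If the puffer can't be fixed today, gentle pressure from a syringe or bath application of 10 µM muscimol will confirm responsiveness, though the kinetics won't be comparable.

Tips often clog gradually, so check the preceding cells for shrinking or slowing responses before using their amplitudes.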